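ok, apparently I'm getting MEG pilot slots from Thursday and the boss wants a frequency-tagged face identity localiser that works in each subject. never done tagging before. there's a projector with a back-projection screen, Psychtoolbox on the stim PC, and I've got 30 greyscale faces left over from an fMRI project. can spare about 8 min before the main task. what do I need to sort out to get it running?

Use an identity oddball: repeat one face at 6 Hz, with a different identity every fifth image (1.2 Hz). Six 60-second sequences with 2-second fades and short breaks will fit.

- Align and luminance-match your faces. Vary size ±20% per image, and change the base identity each sequence.
- Show them about 7 to 8 degrees tall, measuring the projected face and viewing distance. Smaller faces make individual identity responses harder to detect in EEG, and probably MEG.
- Modulate contrast sinusoidally by counting frames (10 per image at 60 Hz).
- Before Thursday, check triggers and dropped frames with a photodiode on the projection screen.
- Have subjects detect colour changes in a fixation cross just below the nasion.
- Drop the fades, average sequences, FFT, and sum baseline-corrected amplitudes at 1.2, 2.4, 3.6 and 4.8 Hz over occipitotemporal sensors.

Pilot on a colleague. If 6 Hz is missing, check timing. If only the oddball is weak, try larger faces, more sequences or another fixation position.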